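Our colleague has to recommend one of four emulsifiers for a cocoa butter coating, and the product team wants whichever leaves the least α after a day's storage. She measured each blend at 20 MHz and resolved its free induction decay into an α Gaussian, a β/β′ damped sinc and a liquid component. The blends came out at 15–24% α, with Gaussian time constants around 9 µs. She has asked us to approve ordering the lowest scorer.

The order should wait, because all four blends could be free of α. A lone sinc probably misses part of the real β/β′ signal, and the Gaussian collects it, creating errors as large as her readings. Time constants of 8–10 µs are a warning of this.

She should remeasure replicate tubes, following 100 µs of FID with a CPMG train covering the liquid decay. The whole curve then goes into non-negative least squares with only amplitudes free.

For α, she needs 20 Gaussians, exp[−½(t/T)²], held to T = 11–13 µs. For β/β′, she needs 40 functions exp[−½(Bt)²]·sin(At)/(At), with A = 0.145–0.190 rad/µs, plus 100 exponentials at 17–45 µs to take the non-oscillating remainder. B is optimised on tempered butter and fixed, usually at 0.060–0.067 µs⁻¹. Semisolid (50 µs–2 ms) and liquid (2 ms–1.2 s) get 100 exponentials each. Exponential grids are logarithmic, and the others are linear.

Each class sum divided by the total gives its fraction. These remain semi-quantitative, so differences of a few points cannot pick a winner, and the finalists need diffraction.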